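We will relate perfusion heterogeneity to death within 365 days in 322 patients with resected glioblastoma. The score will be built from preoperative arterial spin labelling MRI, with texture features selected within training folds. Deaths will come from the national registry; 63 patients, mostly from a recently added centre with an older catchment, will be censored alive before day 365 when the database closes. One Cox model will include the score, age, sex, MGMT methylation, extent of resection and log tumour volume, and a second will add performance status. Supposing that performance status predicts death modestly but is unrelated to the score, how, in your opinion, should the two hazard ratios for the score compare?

About a fifth of the patients are censored early, and they come mostly from a centre with older patients, so censoring is related to prognosis. That would distort a Cox model if, given its covariates, those censored had a different subsequent risk from those still followed. Here, follow-up ends because the database closes, deaths come from a national registry, and age, the evident link between censoring and risk, is in both models. These patients contribute valid information until closure. Their shorter follow-up costs some precision, but gives no reason for the two estimates to diverge, especially as both use the same patients and follow-up.

Performance status is unrelated to the score, so, taking that to hold given the other covariates, it is not a confounder and adjusting for it removes no spurious association. Hazard ratios can nevertheless shift when an independent predictor is added, a property called non-collapsibility. Frailer patients die first, and do so faster in the high-score group, leaving its survivors slightly fitter than low-score survivors. A model omitting performance status therefore gives a hazard ratio slightly closer to 1.

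The size of that shift depends on the strength of the omitted predictor and on how many patients die. With a modest predictor and follow-up limited to one year, it should be roughly a few percent of the log hazard ratio. For illustration, 1.50 per standard deviation might become about 1.52. With perhaps 100 to 150 deaths, the 95% interval would run from roughly 1.25 to 1.8, dwarfing that change.

I would expect the two hazard ratios to be practically the same, with similar confidence intervals. The second may lie marginally further from 1, although chance correlation in the sample could move it slightly either way. The comparison is sound as planned.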